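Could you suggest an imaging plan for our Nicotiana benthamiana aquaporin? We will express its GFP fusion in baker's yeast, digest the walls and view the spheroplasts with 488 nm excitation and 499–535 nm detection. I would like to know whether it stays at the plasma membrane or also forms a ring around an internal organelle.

Your settings are suitable. Green rings need extra testing when they surround chloroplasts, whose own fluorescence can imitate envelope labeling in leaf protoplasts. Your gene comes from a plant, but your cells are yeast and have no plastids to make that rim.

Image the spheroplasts beside an untagged strain to set the ordinary background, and avoid saturating the detector. Use a vacuolar membrane stain and an endoplasmic reticulum marker to identify internal rings. There is no call for lifetime imaging here. Assign the fusion to whichever membranes show matching signal above background.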